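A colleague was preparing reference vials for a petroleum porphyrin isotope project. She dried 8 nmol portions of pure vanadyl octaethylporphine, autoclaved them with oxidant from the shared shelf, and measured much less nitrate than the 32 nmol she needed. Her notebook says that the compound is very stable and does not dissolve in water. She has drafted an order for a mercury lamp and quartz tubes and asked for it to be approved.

The order is premature for these vials, because she has not checked the oxidant's composition. Despite its stability and insolubility, this compound yields nearly all its nitrogen to strongly basic persulfate without irradiation. Her shortfall probably reflects inadequate alkali.

She should prepare 0.05 M K2S2O8 in 0.5 M NaOH, add 1 mL to each freshly dried portion, and autoclave the capped vials for 55 minutes at 120°C. Net nitrate near 32 nmol would settle the matter. Petroleum fractions will still need a lamp until her own splits show otherwise, since the evidence covers only pure standards.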